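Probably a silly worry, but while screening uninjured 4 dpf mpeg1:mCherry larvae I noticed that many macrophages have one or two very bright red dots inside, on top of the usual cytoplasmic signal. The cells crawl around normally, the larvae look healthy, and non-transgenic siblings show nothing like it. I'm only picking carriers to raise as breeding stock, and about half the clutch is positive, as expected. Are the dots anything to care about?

No, the dots are nothing to worry about, and you can raise those larvae. They are almost certainly mCherry that has collected in lysosomes. The protein tolerates acid and resists breakdown, so it keeps fluorescing there, and macrophages have plenty of lysosomes. Bright puncta are common with mCherry reporters, and normal crawling, healthy larvae and clean non-transgenic siblings all fit.

Pick carriers with clear cytoplasmic signal and the expected number and spread of macrophages, whether or not they have dots. The caudal haematopoietic tissue, just behind the cloaca, is an easy place to compare them. Half the clutch being positive is what you'd expect from a single insertion in an outcross. Choosing larvae of similar, good brightness helps keep the line consistent, and raising a few more than you need covers losses and a skewed sex ratio.

The only time the dots may matter is in later imaging. Automated counting can mistake them for separate cells, and they can look like engulfed red material, so set your exposure for the cytoplasm and use another colour for any cargo you want to track.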